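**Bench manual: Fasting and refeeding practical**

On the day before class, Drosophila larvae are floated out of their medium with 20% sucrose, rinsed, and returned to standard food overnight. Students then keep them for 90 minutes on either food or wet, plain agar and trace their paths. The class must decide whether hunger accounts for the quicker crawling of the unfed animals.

Interpret this as ordinary fasting. Thirst complicates crawling when larvae come straight from a long stay on concentrated sucrose. Here the sugar was washed off yesterday and water remains available, so no rehydration control is needed.

1. Divide distance by time and compare dish means, because dishes are the replicates.
2. Refeed some fasted larvae for 15 minutes, since food should reverse a hunger response.
3. Trace them alongside fed and still-fasted larvae to allow for elapsed time.
4. Attribute recovery to food generally, because refeeding restores all nutrients together.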